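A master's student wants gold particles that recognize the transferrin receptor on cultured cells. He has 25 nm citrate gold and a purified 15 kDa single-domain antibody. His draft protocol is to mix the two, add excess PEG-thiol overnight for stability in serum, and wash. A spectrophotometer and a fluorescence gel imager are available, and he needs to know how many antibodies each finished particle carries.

He should give the antibody a sulfur-terminated PEG tether before mixing it with gold, and then measure what remains.

**Question 1. Why is the draft protocol unreliable?**

It assumes that PEG merely occupies vacant gold. In fact, a night in excess thiol followed by washing can remove adsorbed antibody until none is detectable, probably by competing for the surface. Early addition, low coverage and native cysteines are no guarantee against this. With a tether, he can plan on keeping around half.

**Question 2. How should he prepare the particles?**

He first incubates the protein with a 20-fold molar excess of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate in HEPES-buffered saline, pH 8.6, overnight at 4 °C. Next, he mixes it with bare gold for two hours at 4 °C, starting around 50 antibodies per particle and titrating to stay below aggregation. He adds excess 5 kDa methoxy-PEG-thiol for another night at 4 °C and washes by centrifugation. Because findings on adsorption differ among labs, he tests his own system with a matched batch containing unmodified antibody.

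**Question 3. How does he establish what he has made?**

He counts washed particles by absorbance at 450 nm, using 1.1 × 10⁹ M⁻¹ cm⁻¹. He treats a known amount with DTT, heats it in SDS for 15 minutes at 95 °C, and pellets the gold. The supernatant goes on a fluorescently stained SDS-PAGE gel beside unmodified and PEGylated standards, which migrate differently.

The loading equals (protein mass / 15,000 g/mol) / moles of particles. At a planning value of 25 antibodies each, 1 pmol of particles would supply 375 ng. A blank lane means only that there is less than in the faintest visible standard. Finally, he compares cell binding with that of PEG-only gold, as soluble-receptor tests can overrate weak binders.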